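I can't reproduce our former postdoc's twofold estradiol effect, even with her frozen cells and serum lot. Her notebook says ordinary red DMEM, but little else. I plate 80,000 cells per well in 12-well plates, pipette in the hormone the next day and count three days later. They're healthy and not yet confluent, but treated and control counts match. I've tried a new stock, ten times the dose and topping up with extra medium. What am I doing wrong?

My best bet is that you're seeding too densely and leaving the old medium on. Estrogen receptor-positive breast cancer cells can condition their medium with factors that promote growth and blunt the estradiol response, well before confluence. A new stock, a higher dose or topping up won't remove those. She may have seeded sparsely and changed the medium without writing it down.

I'd consider these causes, in order:

1. Conditioned medium is masking the effect. Seed about 10,000 cells per well in 1 mL. The next day, remove all the medium and add fresh, warm medium already containing 1 nM estradiol or vehicle. Repeat every 24 hours. The gain varies between lines, so test it in yours.
2. Three days is too short. A twofold difference needs a whole extra doubling, which often takes five to seven days.
3. Background estrogen is masking the effect, though 10% serum and phenol red usually supply too little to saturate the receptor. Wash twice and deprive the cells for three to four days in phenol red-free DMEM with 5% charcoal-stripped serum, changing it daily, then treat.
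4. The cells have lost responsiveness. This is less likely with her own stocks, but if the other fixes fail, thaw her earliest vial and check mycoplasma, identity and ER protein.

One experiment should separate these. In red medium, compare daily replacement with unchanged medium at both 10,000 and 80,000 cells per well, and run a sparse set in stripped medium, changed daily. Give each its own vehicle and 1 nM estradiol wells in triplicate, keeping solvent matched and at or below 0.1%. Count on days three and six, while subconfluent, and harvest spare wells at 24 hours for GREB1 or TFF1 qPCR. You can add 100 nM fulvestrant to check that growth depends on the receptor, but inhibition doesn't prove saturation, and sparse seeding and daily changes weaken it.

If sparse seeding or daily replacement restores the response in red medium, conditioning was the likely problem. If the gap appears under your usual conditions by day six, it was timing. If estradiol works only in stripped medium, suspect background estrogen. If the genes respond but counts don't, the receptor works, so try a longer deprivation. If nothing responds, go to the earlier vial or a fresh authenticated stock.

It's also worth asking her how densely she seeded, how often she changed the medium, and whether she stripped the serum or used a different readout. Her old plate files and order records may tell you if she can't.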